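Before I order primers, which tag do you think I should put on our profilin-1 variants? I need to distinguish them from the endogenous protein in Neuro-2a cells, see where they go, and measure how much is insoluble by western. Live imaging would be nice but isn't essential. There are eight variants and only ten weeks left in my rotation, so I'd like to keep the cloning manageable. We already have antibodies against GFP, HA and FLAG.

I'd use a single N-terminal HA tag with a short glycine-serine linker. Profilin-1 is only about 15 kDa, so GFP would nearly triple its size and could change the very solubility you want to measure. HA works well for both staining and westerns. FLAG is a reasonable substitute if that antibody is cleaner in your hands, though it adds more charge. Both ends of profilin lie near its polyproline-binding site, but small N-terminal tags have been widely used for aggregating variants.

To fit this into ten weeks:

1. Put the Kozak sequence, start codon, tag and linker in the forward primer, and keep the stop codon in the reverse. If the variant cDNAs already exist, one pair covers them all, unless a mutation falls under a primer. Otherwise, tag wild type and mutagenize it, or order synthetic fragments.
2. Clone everything into the same CMV or CAG vector and sequence it, aiming to finish by week three.
3. Pilot empty vector, wild type and a known aggregator such as C71G. Start with 0.5 to 1 µg DNA per well of a six-well plate and harvest at 48 hours, reducing the DNA if wild type becomes insoluble.
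4. Separate NP-40-soluble and insoluble fractions, dissolve the washed pellet in SDS or urea, and load matched proportions. Use a 15% gel and 0.2 µm membrane for such a small protein. Report pellet as a fraction of pellet plus supernatant, since unstable variants often express less.
5. For localization, fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton and stain for HA.

If you can borrow a profilin-1 antibody that recognizes both your construct and the mouse protein, the tagged band should run just above the endogenous one, giving you an estimate of overexpression. Save GFP for live imaging of wild type and one or two interesting variants if time remains.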